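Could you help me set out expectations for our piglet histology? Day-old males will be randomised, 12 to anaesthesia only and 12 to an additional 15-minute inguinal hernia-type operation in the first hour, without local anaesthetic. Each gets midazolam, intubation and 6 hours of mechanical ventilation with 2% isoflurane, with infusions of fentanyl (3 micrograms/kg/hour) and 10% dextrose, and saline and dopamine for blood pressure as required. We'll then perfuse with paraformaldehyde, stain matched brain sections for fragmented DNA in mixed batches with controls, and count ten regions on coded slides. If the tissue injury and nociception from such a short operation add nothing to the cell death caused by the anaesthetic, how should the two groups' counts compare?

I start with what the groups share. Six hours of isoflurane with midazolam can increase cell death in a newborn brain, on top of normal developmental apoptosis, so I expect labelled cells in both. Intubation, ventilation, fentanyl and dextrose are also common to both, and the operation adds no anaesthetic time.

Could surgery change the counts by a route other than injury and nociception? Bleeding or cooling might alter blood pressure, oxygenation or the need for saline and dopamine. To shift brain cell death appreciably, though, that difference would have to be severe or sustained. A 15-minute groin operation loses little blood and exposes little tissue, while ventilation is controlled and pressure is supported in both groups. With ordinary warming, I expect any imbalance to be small beside the effects of six hours of anaesthesia. The temperature, blood gas, pressure and dopamine records would reveal an exception.

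I also wonder about timing, since DNA fragmentation takes hours to develop and perfusion comes only about five hours after surgery. Later deaths will be missed, which limits the conclusion to early injury, but that cannot create a difference between groups perfused at the same time.

So if the injury and nociception add nothing, I expect the two groups to have similar counts in each of the ten regions, with an operated-to-control ratio near one and ordinary scatter between animals. Regions may differ considerably from each other. A consistent excess in operated piglets would be evidence that the operation adds to cell death.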